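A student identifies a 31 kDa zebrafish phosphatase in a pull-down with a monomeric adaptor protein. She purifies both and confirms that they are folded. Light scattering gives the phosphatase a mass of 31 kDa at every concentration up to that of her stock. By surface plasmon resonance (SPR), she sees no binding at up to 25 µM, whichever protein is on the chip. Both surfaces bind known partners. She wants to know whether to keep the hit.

**Question 1. When can a real partner be missed in both SPR orientations?**

This can happen when the candidate is a noncovalent homo-oligomer and the bait recognizes the surface between its subunits. Lysate may offer free subunits, while the concentrated purified protein is mostly assembled and hides the site in either orientation. For such a dimer, one would split the immobilized protein with a brief acid pulse, confirm that its signal halves, and inject bait again.

**Question 2. Which observation decides whether that concern applies here?**

The light scattering decides it. A 31 kDa chain with a solution mass of 31 kDa is a monomer, and this one stays monomeric even in the stock. It has no subunit interface to uncover, so the adaptor has already been offered the free chain.

**Question 3. What should she do?**

She should record no detectable direct binding at up to 25 µM and move to her next hit. The known partners show that both surfaces worked, and an acid pulse would only risk damaging them. The phosphatase may have reached the beads nonspecifically or through another protein.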